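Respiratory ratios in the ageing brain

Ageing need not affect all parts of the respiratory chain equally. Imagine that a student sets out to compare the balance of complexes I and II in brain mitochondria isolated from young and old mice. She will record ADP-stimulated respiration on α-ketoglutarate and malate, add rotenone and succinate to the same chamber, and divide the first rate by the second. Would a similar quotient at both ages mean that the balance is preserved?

It would not, because the denominator depends on the substrates used for the numerator. Even under rotenone, brain mitochondria from mice lose upwards of roughly 40% of their succinate rate when α-ketoglutarate takes the place of glutamate at the start. A smaller denominator inflates the quotient. Worse, an age difference of about a fifth in succinate respiration can vanish, and no constant adjustment will restore it.

Is oxaloacetate responsible? A fair guess is that it contributes, since it inhibits succinate dehydrogenase and transamination could leave more of it behind, though competition between α-ketoglutarate and succinate for transport might explain the loss just as well.

The practical answer is the same in both cases. Open each run with glutamate at 10 mM and malate at 2 mM, add ADP, and record the complex I-linked rate. Then supply succinate and rotenone and wait for a steady second rate. Present both rates per milligram of protein beside the quotient, which would miss a parallel decline. The student should build her age comparison on these runs and assign α-ketoglutarate oxidation to a different chamber.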